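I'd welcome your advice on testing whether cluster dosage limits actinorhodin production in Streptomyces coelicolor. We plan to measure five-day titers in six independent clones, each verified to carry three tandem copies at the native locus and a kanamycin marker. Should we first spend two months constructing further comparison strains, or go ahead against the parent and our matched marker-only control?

Adding copies can change their surroundings as well as their number, and a control lacking the addition then lumps both effects together. That matters when a cluster goes into a distant attachment site, where one relocated copy can sometimes yield as much as two. Labs' results are mixed, so that design needs checking against a strain with only the relocated copy.

For that confusion to arise, though, the cluster has to go somewhere new. Your repeats stay at the native locus, so a relocation strain would test a move you aren't making. Go ahead with the parent and marker-only control. Ferment all six clones beside them, compare the distributions, and take a consistent increase as support for dosage.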